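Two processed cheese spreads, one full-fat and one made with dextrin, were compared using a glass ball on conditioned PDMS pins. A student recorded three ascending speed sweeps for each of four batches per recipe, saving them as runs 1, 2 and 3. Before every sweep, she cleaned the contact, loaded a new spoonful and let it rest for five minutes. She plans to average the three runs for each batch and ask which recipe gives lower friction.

**Question 1. What would a hasty analysis that kept only run 1 get wrong?**

It would throw away two thirds of the valid measurements without removing any bias. Keeping later sweeps apart matters when the same portion of an emulsion is swept repeatedly. Sliding then appears to join fat droplets into a persistent coating, lowering friction by an amount that varies with the recipe. In that design, only first sweeps should represent the product, while later ones describe its shear stability.

This student cleaned and reloaded before every sweep. Whatever their file names say, runs 2 and 3 also began with untouched spread, so her planned average is sound.

**Question 2. How should she calculate and compare the curves?**

She should begin by inspecting all the raw traces before any smoothing. At each speed, she then adds a batch's three friction coefficients and divides by three. Next, she averages the four batch means for each recipe and calculates their standard deviation, s. Plotting these values against speed on a logarithmic axis gives two Stribeck curves with error bars.

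Finally, she compares the recipes at the low-speed friction peak and at speeds selected in advance. With independently made batches, the difference between recipes A and B has a standard error of √(sA²/4 + sB²/4), which she can use in a Welch confidence interval. The sample size is four because spoonfuls from one batch share its preparation.

**Question 3. What can she conclude?**

She can say which freshly loaded spread gives less friction at each chosen speed, if the interval supports a difference. She cannot say how either responds to repeated sweeps, since no spoonful experienced them. A claim about mouthfeel would need tasting, particularly if the curves separate mainly below 2–200 mm/s, the speeds suggested for eating.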